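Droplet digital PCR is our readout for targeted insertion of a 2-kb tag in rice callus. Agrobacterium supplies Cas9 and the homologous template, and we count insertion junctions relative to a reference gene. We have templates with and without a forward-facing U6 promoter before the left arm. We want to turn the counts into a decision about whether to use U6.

Junction copies J divided by reference copies R estimate insertion frequency, f = J/R. Each template has one promoter placement, so f(left)/f(none) measures only that placement's gain. A ratio near one leaves f(right)/f(none) unknown, and that gain can be severalfold.

Therefore, add a template with U6 outside the right arm, reading inward. Estimate both ratios with identical nuclease and guides in at least three independent experiments. Advance the best before considering another promoter or a promoterless template, which may yield no lines. Placement evidence is limited, so let your ratios choose.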